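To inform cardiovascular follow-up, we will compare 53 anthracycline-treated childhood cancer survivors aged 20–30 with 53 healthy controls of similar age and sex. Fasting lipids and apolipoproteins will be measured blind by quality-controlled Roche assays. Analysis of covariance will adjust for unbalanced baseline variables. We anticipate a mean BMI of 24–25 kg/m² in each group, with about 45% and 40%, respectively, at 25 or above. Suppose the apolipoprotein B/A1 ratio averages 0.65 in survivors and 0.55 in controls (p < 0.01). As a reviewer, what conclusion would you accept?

Let's begin with what we are measuring. The assays respond to antibody binding of apolipoprotein B, which counts atherogenic particles, and apolipoprotein A1, the main HDL protein. Turbid samples can interfere, but fasting, blinding and quality control make a group-specific error of this size unlikely. Anthracyclines given years ago will not be present to disturb the assay.

What else could raise the ratio? Excess weight can increase B and lower A1, so we should size that up. Our groups differ by at most about one BMI unit and by five percentage points in overweight prevalence. If being overweight adds a generous 0.2 to the ratio, as a rough estimate, that imbalance contributes 0.05 × 0.2, or 0.01. We observe 0.10. Weight is much too closely balanced to explain it, and we can also adjust for BMI. If survivorship made no difference, we would expect means within a few hundredths of each other.

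Survivors could carry more visceral fat at the same BMI, or have endocrine effects from other treatments. Those could contribute materially, but they would be explanations for a real difference in survivors. They limit what we can attribute to a particular drug.

So we would accept that these young survivors have a higher apolipoprotein B/A1 ratio than comparable controls, by 0.10 or about 18%, indicating a more atherogenic profile that is not explained by BMI. That supports including lipid assessment in follow-up. We would stop short of claiming that anthracyclines specifically caused it, or that it quantifies future cardiovascular events.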